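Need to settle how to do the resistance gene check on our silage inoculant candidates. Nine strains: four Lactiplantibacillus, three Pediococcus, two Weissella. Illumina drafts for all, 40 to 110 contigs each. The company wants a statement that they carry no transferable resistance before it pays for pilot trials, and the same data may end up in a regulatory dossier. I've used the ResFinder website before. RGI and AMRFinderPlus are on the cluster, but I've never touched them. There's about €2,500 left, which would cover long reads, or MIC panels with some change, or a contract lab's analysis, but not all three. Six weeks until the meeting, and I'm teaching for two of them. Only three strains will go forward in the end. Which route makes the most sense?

I'd spend the money on MICs and screen the drafts yourself. EFSA expects both phenotype and genome analysis, and Illumina drafts are adequate for choosing candidates.

Book the lab this week for all nine, specifying broth microdilution in LSM to ISO 10932 or equivalent, with the EFSA antibiotic panel. Agree on the Weissella cutoffs beforehand. Tell the company now that Weissella lacks QPS status and needs more safety evidence, which favours your other seven.

Before teaching starts, confirm species by ANI and run ResFinder plus AMRFinderPlus, which takes an afternoon to learn. Start with amrfinder -n contigs.fasta. Report hits from 80% identity and 70% coverage, check for genes split across contigs, and record database versions and dates. RGI is optional, and I'd ignore its Loose hits.

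By week five, choose three strains with no acquired resistance genes and MICs at or below the cutoffs, retesting any that are one dilution over. Vancomycin resistance is intrinsic in these genera and is not a concern.

Put the change towards long reads for those three, or have the company fund them, since the dossier may need closed genomes under current EFSA guidance. Contract analysis only pays if the company requires an independent report.

For the meeting, say "no known acquired resistance genes were detected, and MICs did not exceed EFSA cutoffs", since no test proves that nothing is transferable.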